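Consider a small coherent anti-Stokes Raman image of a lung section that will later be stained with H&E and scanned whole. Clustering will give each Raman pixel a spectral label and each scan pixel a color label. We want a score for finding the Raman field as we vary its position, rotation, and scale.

One section produces both images, so background should meet background. Mutual information (MI) ignores label meanings and tends to peak over large empty areas.

Label background in both images. Let m be the pixel fraction that is background in exactly one, and b in both. Weight mismatches by 1−α, and transfer the removed αm to shared background, multiplying it by 1 + αm/b. Leave tissue pairs alone. Adding the average log weight to MI, background included, gives restricted mutual information:

RMI = MI + m·log(1−α) + b·log(1 + αm/b).

This is workable, though its superiority is unproven. Maximize it with α = 0.25 and one logarithm base, omitting the last term when b = 0.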